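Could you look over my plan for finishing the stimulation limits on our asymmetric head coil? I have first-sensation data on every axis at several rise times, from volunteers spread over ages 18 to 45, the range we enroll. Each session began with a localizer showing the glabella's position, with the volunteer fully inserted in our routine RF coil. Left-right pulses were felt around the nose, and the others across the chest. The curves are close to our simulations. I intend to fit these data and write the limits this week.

Go ahead with the data you have. Left-right thresholds can be misleadingly high when they come from a bench setup with unverified head position, or from people older than the eventual participants. Agreement with simulation would not rule that out. However, your localizers show that you measured in the scanner at the deepest working position, and your volunteers cover your enrollment ages. Your data already describe the conditions of use.

For each axis, fit stimulated versus unstimulated outcomes by logistic regression on amplitude and rise time, including age, measured offset, and their interactions with rise time. Keep anyone who reached the hardware maximum without sensation. Read off the amplitude giving 50% probability at each rise time, using the young end of your range and full insertion.

Then apply your usual operating margin under the applicable safety rules, since half of people feel stimulation at the median. You need neither a fresh cohort nor an extra reduction for transfer from the bench. Record the age range and positioning alongside the limits.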